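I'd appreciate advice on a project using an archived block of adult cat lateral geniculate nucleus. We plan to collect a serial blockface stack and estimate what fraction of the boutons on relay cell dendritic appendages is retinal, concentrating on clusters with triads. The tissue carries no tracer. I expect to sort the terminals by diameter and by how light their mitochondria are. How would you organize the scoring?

The triads are what catch my attention. In each, a retinal bouton contacts both the relay dendrite and an interneuron dendritic terminal, or F2 bouton, which contacts that same dendrite. You will be counting exactly where the two kinds sit together.

In unlabeled blockface images of adult mouse geniculate, their volumes overlap. Roughly half of F2 boutons there lack clearly dark mitochondria, and some of those have pale ones, so sorting by appearance may overstate retinal input. Results vary from lab to lab, and the degree to which this applies in cat isn't established, so the plan includes a check on your block.

1. Collect all boutons with pale or borderline mitochondria. Skip the diameter cutoff, which in mouse discards many small pale boutons without cleanly removing F2.
2. Put most of your effort into following each candidate through successive sections. If it receives a synapse as well as making one, call it F2 regardless of shade. Don't depend on flattened vesicles or symmetric synapses, which these images may not resolve.
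3. For every synapse, demand parallel membranes and vesicles docked on the transmitting side in at least two neighboring sections. This keeps the adhesion junctions on retinal boutons from being read as inputs.
4. When a bouton crosses the stack's border and shows no input, list it as unresolved. The missing portion could carry one.
5. Choose one set of wholly enclosed boutons on your triad-bearing dendrites and compute the retinal fraction from pallor only. Ask an independent scorer to move any that receive synapses to the non-retinal group, and compute it again.
6. If the shift is enough to change your conclusion, the first thing to try is tracing the surviving candidates to their parent processes, dropping those that stem from interneuron dendrites.

Publish the fraction with the synapse-receiving boutons counted as non-retinal, and refer to the pale boutons you retain as putatively retinal.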